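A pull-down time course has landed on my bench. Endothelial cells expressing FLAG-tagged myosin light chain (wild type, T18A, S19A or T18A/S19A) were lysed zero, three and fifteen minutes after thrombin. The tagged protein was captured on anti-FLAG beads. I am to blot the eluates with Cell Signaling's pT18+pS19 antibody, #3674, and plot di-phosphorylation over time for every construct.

Purifying the protein won't change what this antibody binds on a membrane, and that includes S19A bearing just the T18 phosphate. I anticipate signal from wild type and S19A, at relative strengths I can't predict, and nothing from T18A or T18A/S19A. Labeling every curve "di-phosphorylation" would thus be wrong.

I'll resolve the eluates on Phos-tag gels too, probing for FLAG and with #3674. If S19A's reactive band matches singly phosphorylated FLAG-tagged wild type, its curve gets labeled "pT18 only." Convincing specificity in native extracts or cell staining doesn't excuse me from checking each mutant on blots.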